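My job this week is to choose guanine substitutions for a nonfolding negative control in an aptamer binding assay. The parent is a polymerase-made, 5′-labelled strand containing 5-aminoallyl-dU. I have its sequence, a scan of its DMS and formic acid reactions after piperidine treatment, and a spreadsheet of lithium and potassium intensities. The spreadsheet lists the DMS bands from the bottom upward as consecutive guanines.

I could easily mutate a loop guanine and leave the fold intact if I trusted those row names. The aminoallyl residues, which I will call X, also produce DMS bands. Every X entered as a guanine would move the following names one guanine too far toward the 3′ end.

So I will return to the scan before choosing substitutions. The formic acid lane needs the same care, because X cleaves there too. I will fit it to A+G+X around an easily recognised cluster, fit the DMS lanes to G+X, and use the sequence to flag each X row.

Only genuine G rows get a protection score. With background removed and intensities scaled to lane totals, that score is 1 − (potassium / lithium). My candidates will be central guanines in strongly protected runs, and the mutants will still need a folding test.

There is little evidence on X cleavage and no established intensity to expect. If a candidate's identity is unclear, I will footprint the parent made with thymine and look for the bands that drop out.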